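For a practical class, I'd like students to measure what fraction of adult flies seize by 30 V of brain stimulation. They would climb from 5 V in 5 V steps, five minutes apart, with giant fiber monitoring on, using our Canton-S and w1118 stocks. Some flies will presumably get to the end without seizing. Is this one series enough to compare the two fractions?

Yes, use your single ascending series. The starting point is a concern in lines such as the pan-neuronal AP-2µ knockdown, where few flies seize from a 5 V start and most from a 20 V start. An unfamiliar mutant would therefore need both ladders before being called resistant. Your stocks are Canton-S and w1118, and in each of them the two schedules agree on the fraction seizing. Have the students divide the number that seize by the total tested for each stock, and compare those fractions directly.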